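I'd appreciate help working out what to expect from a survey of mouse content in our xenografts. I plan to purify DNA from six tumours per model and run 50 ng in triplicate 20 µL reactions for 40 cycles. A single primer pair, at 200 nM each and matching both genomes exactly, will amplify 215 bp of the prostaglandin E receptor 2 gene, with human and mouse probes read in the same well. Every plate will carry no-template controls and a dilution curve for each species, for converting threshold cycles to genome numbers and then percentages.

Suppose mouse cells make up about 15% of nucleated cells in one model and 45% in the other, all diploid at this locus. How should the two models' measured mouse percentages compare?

Because every cell carries two copies of the locus, the mouse share of starting templates should equal the mouse share of nucleated cells. Your 50 ng represents roughly 8,000 cells, giving about 2,400 mouse copies in one model and 7,200 in the other. Both are comfortably within the quantitative range.

The point worth examining is that the two templates draw on the same primers and polymerase, so the more abundant one could suppress the other. For that to shift the result, human product would have to consume much of the reaction's capacity before mouse product reached threshold. At 15% mouse, the human excess is only about 5.7-fold, or 2.5 cycles, and at 45% the two are nearly level. With a threshold set in the early exponential phase, primers should still be in excess when both cross. The mouse curve may plateau lower, but you are not measuring the plateau.

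Unequal amplification efficiency could also accumulate over many cycles. Here, though, the primers match both genomes exactly and the products are the same length, so any difference should be small. Your species-specific curves also correct for consistent differences in efficiency and probe signal. Erasing the contrast would require a roughly 4.6-fold distortion of the mouse-to-human ratio in one model relative to the other, far beyond what is plausible for this design.

You should measure about 15% mouse in the first model and about 45% in the second, a roughly threefold difference or 30 percentage points. Expect a few points of assay error, plus real variation among tumours. Use each species' own genome mass when converting the standards to genome numbers, then divide mouse genomes by the total. The plan should distinguish the models clearly as it stands.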